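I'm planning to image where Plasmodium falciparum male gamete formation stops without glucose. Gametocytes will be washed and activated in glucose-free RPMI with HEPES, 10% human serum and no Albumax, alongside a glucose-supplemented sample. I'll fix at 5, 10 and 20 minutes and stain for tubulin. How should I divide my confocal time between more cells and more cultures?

**Best answer:** Either choice assumes that a material taken from a living source arrives without the molecule under study. When it brings its own, both groups end up supplied. Purified binding proteins can appear to ignore their true ligand, probably because they already picked it up in their production host.

Your serum brings roughly 500 µM glucose, so the supposedly starved males would finish exflagellating and you'd have no arrest to image.

Cut serum to 0.1% in the washes and activation medium. That leaves about 5 µM glucose, well under the 100 µM needed for a half-maximal response. Don't go to zero, where even fed males exflagellate inconsistently, probably for lack of another serum factor. Then spread your time over at least three cultures, first confirming in each full exflagellation with glucose and none without.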